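Dear colleague,

To gauge how vigorously white blood cells respond, immunologists stimulate blood and record the light it emits. In several mammals the signal peaks within a quarter of an hour. Horse blood, for unknown reasons, takes nearly an hour, so a borrowed half-hour recording makes it look feeble.

Microbiologists face something similar when seeking resistant mutants around a spot of antibiotic. Two days usually suffices, but with sulfonamides the mutants grow so slowly that the zone stays empty for days longer. Each schedule was made for something faster. That brings me to your plan.

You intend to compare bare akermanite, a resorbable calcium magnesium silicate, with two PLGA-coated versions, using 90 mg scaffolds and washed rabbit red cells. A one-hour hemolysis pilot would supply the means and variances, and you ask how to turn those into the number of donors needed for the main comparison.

Your calculation would inherit the pilot's stopping time, although this ceramic goes on reacting with the liquid. An effect that has yet to develop contributes nothing to an estimate. Your clear supernatants would be the empty antibiotic zone, and you might decide that the differences were too tiny for any affordable number of donors.

Such scaffolds can all pass at one hour and differ by tens of percentage points at 24 hours, possibly through ion release and rising pH. So run the pilot at both times, in separate triplicate tubes, with several donors. Calculate lysis against saline and water controls incubated equally long, after subtracting matching scaffold blanks. Then base your donor number on the variation at 24 hours, and keep both times in the main experiment.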